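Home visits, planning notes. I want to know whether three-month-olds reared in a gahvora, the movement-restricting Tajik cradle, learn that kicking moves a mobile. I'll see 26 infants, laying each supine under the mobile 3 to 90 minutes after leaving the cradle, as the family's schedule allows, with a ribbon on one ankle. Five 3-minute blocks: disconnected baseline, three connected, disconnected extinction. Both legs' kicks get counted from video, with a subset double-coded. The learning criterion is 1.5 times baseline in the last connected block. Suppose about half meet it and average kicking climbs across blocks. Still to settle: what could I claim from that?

Your criterion compares minutes 0–3 with minutes 9–12, so anything that raises kicking over those nine minutes counts as learning. At a rough baseline of 20 kicks per block, an infant needs only about three extra kicks a minute. Because kicks come in bursts, perhaps a fifth of infants could pass by fluctuation alone, and more if baselines are very low. That probably wouldn't give you half, or a rising group average.

A systematic rise could, though. A moving mobile is exciting, and mounting excitement or fussiness can plausibly add a few kicks a minute without any grasp of the contingency. Your baseline has a still mobile, so it doesn't control for this.

Release from the cradle adds another possible trend. If activity takes roughly 10–20 minutes to settle, an infant starting at 3 minutes gives you a baseline at 3–6 minutes and a test at 12–15, right within that adjustment, whereas one starting at an hour is long past it. Warming up would mimic learning, while a fading burst of activity would hide it. The direction is unknown, so record the delay and, where possible, allow about 20 minutes.

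From those two results alone, you could claim that kicking increased during the connected period, but not that half the infants learned. Your videos offer a better test: whether the tethered leg gains more over its own baseline than the free leg does, including among infants with long waits. That would support learning, particularly if the advantage fades in extinction, although three minutes of extinction may show a burst instead of a decline. If both legs rise equally, the result stays ambiguous, since three-month-olds can learn by kicking both. Resolving that would need a comparison in which the mobile moves just as much, independently of their kicks.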